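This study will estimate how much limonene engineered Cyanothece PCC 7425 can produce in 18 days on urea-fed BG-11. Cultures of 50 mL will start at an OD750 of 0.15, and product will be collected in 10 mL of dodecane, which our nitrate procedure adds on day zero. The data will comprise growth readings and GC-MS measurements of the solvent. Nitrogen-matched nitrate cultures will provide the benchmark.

The primary urea estimate will use cultures overlaid at 72 hours. Day-zero dodecane barely affects this strain on nitrate but inhibits sparse urea cultures, sacrificing more limonene than it captures early. Copying that schedule would therefore exaggerate the penalty of urea itself.

Because the best interval is unestablished, both media will include immediate, delayed and overlay-free triplicates. We will express solvent tolerance as overlaid growth divided by overlay-free growth in the same medium. Schedules will be ranked by total limonene recovered, including withdrawn samples, per litre of culture.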